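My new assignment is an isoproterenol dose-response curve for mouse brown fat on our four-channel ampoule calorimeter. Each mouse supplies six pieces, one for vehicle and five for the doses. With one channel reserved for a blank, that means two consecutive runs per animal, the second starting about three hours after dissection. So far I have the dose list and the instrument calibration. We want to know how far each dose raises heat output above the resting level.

Half the pieces will wait three hours, and their treatment during that time could shape the whole curve. My instinct is to put them on ice. However, hours of chilling can lower basal heat by as much as half, even in BIOPS and after rewarming, while leaving stimulated output about the same. A chilled vehicle piece would shrink the denominator for every dose, and a doubling could look like a tripling. I will therefore keep the waiting pieces warm and supplied with nutrients.

1. I will bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C before dissecting.
2. I will cut pieces of roughly 4–22 mg and immerse them at once. They will stay at 37 °C, and none will wait beyond six hours.
3. I will rotate vehicle and doses between the first and second runs across mice, so that dose is not tied to waiting time.
4. I will weigh each piece and load it into assay DMEM at a constant combined volume, keeping oxygen availability comparable. Taking tissue as 1 mg/µL, the medium in µL is the total fill minus the mass in mg.
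5. I will add drug or vehicle just before sealing and allow about 45 minutes for equilibration, longer if these ampoules need it.
6. I will subtract the medium-only blank and calculate heat per gram over the same window after sealing, ending before the cumulative curves flatten. I will report absolute values beside the fold changes.

Warm holding has only modest evidence behind it, so small losses remain possible. Before the main series, I will run unstimulated held pieces alongside freshly cut pieces from matched mice and calculate the held-to-fresh ratio with its confidence interval. A convincing response at the top dose cannot do that job, because tissue with a depressed baseline would give one too. Nor will I leave the tubes on the bench as a compromise, since room temperature is untested.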